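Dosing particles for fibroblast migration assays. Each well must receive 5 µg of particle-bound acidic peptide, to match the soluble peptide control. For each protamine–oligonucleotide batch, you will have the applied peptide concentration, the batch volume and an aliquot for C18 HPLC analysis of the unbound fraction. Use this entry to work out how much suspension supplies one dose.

1. Pellet the aliquot's particles and keep the supernatant, because adding protamine earlier could alter binding.
2. Prepare four or more peptide standards in independent duplicates to reveal preparation errors.
3. Combine 190 µL of each standard and supernatant with 10 µL of 1.5 mg/mL protamine (75 µg/mL added). This step matters most. Without protamine, peptide can remain in the instrument until the next run, even with strong gradients. Standards then read low, bound peptide is underestimated, and cells are overdosed.
4. Verify clear vials and resolved peaks, since turbidity or coelution invalidates the result.
5. Follow spiked and unspiked top standards with protamine-only blanks, because this spike level is not widely validated. Require negligible peptide after the spiked standard and stable areas up to the highest expected protamine. Otherwise, try a larger spike. Confirm recovery from a real supernatant too.
6. Bracket samples with standards to catch drift, entering pre-spike concentrations so that dilution cancels.
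7. Calculate the original suspension needed per dose as volume (mL) = 5 µg / (applied − free concentration, in µg/mL).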